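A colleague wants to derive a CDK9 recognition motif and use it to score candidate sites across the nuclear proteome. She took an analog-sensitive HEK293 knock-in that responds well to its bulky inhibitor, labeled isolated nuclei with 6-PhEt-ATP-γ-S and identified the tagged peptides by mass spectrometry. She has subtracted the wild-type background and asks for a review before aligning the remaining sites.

The motif can only be as good as the site list, and the inhibitor response does not vouch for that list. Endogenous kinase can label so little that only the most easily detected peptides appear, leaving a noisy or skewed motif.

Before aligning anything, she should look for established substrates such as SPT5. She should also alkylate labeled aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. Known substrates and a strong specific signal would justify proceeding.

Otherwise, she should repeat the labeling after expressing tagged analog-sensitive CDK9 on top of the knock-in. An immunoblot must show more kinase, and an immunoprecipitation must show that it binds cyclin T1. The list could grow severalfold, but that gain is not established across kinases, so she should blot the two lines side by side.

She should retain sites found in all of at least two replicates and absent from both wild-type nuclei with analog and overexpressing nuclei with ordinary ATP. Because surplus kinase can reach unnatural targets, she should check that the motif holds among sites that decline upon inhibition at endogenous expression.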